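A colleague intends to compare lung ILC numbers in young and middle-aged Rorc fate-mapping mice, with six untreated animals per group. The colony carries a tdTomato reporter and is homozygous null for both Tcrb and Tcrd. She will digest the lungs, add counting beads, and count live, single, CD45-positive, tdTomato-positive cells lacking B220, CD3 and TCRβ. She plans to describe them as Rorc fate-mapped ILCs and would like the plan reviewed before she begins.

She should run the experiment with the gate she has proposed.

This gate deserves scrutiny in mice with a normal T cell compartment. Their T cells carry the Rorc fate label and far outnumber ILCs, and the few that get past CD3 and TCRβ exclusion can form most of the supposed ILC population in lung. In those animals, one also has to exclude CD5-positive cells to avoid a severalfold overcount.

Her mice, however, can make neither the β nor the δ chain of the T cell receptor. They produce no mature αβ or γδ T cells, so a peripheral organ such as the lung has none to contribute to the gate. That is true at both ages, however brightly the antibodies stain. An extra CD5 channel would be guarding against cells that these animals lack.

The routine procedure is therefore sufficient:

1. Collect the same lobes from every mouse, keep the thymus out of the dissection as usual, and process both age groups together under identical digestion conditions.
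2. Stain with the viability dye and the antibodies to CD45, B220, CD3 and TCRβ. Prepare single-colour controls, and use reporter-negative cells to locate the tdTomato boundary.
3. Add a known number of beads to a known fraction of each suspension.
4. Gate live singlets, then CD45-positive cells, then those lacking B220, CD3 and TCRβ, and finally tdTomato-positive cells.
5. Divide the gated events by the bead events, multiply by the number of beads added, and divide by the fraction of the suspension used.
6. Compare the age groups with one value per mouse.

Her proposed name for the population is also appropriate, since a permanent label marks both past and present Rorc expression. I would approve the plan as written and have her report the counts without a T cell correction.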